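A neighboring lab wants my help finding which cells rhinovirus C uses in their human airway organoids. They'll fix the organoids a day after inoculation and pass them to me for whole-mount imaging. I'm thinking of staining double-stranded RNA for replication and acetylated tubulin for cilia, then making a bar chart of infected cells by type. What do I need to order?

A quick chart could mislabel ciliated-lineage hosts as non-ciliated. Early in infection of human tracheobronchial air-liquid interface cultures, rhinovirus C replicates mainly in FOXJ1-positive cells, only some with tufts. That's based on images, not counts, and labs differ. For day-old organoid infections, I can't assume tufts either stay or go.

I'll order anti-FOXJ1, include mocks, and check both markers in each infected cell. If many tufted cells lack FOXJ1, I'll find another lineage marker. If they carry it, as I expect, I'll chart lineage by FOXJ1 and cilia separately.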